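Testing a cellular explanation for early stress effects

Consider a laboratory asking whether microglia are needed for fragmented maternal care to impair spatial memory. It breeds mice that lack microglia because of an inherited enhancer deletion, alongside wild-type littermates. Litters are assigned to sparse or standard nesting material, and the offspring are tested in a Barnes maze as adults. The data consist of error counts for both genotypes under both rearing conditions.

Such data arise from crossing stress with the presence or absence of microglia. When depletion relies on neonatal liposome injections, the control injection may itself challenge microglia, so both rearing conditions need saline and uninjected groups. These mice inherit their deficiency, however, and their wild-type littermates receive nothing that could supply that second challenge.

The ordinary analysis therefore applies. Subtract the standard-reared mean from the stressed mean within each genotype and sex. Estimate the difference between those effects with a confidence interval, allowing for litter. A smaller impairment in mutants supports microglial involvement, provided unstressed mutants perform adequately.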